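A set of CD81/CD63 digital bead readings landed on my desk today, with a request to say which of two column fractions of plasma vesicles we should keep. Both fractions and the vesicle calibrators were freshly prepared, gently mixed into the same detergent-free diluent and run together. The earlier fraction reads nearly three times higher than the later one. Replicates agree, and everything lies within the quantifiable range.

Could the higher reading reflect broken vesicles? That would concern me if one fraction had received concentrated Tween-20, which can boost a two-marker signal, probably by making extra fragments bearing both proteins. But these fractions and calibrators had the same gentle handling in diluent without detergent, so there is no treatment gain to explain the gap. I will read both against the calibration curve, multiply by their dilution factors and recommend the earlier fraction as richer in material carrying both CD81 and CD63.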